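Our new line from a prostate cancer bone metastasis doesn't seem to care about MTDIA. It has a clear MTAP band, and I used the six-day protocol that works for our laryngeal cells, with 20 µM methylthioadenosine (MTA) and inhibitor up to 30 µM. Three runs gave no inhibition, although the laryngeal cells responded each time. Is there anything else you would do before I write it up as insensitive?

The natural next move is to raise the top dose, but that leaves exposure time untested. Prostate cells can ignore this drug for six days and have a nanomolar IC50 six days later. An early rise in MTAP might buy them time, though the evidence is only correlative. Your laryngeal cells may simply be quicker.

Give the next run a minimum of 12 days. Titrate widely from around 1 nM at each of 0, 10 and 20 µM MTA, with corresponding no-inhibitor wells. Change the medium, including both compounds, every two days. On days 4, 8 and 12, take a small aliquot for a viable count and reseed the remainder with more room.

Allow for the cells you removed, then read the IC50 where treated numbers are half those with MTA alone. Keep going if it hasn't settled, since your line may have its own timetable, and repeat any erratic points. Quote the day and MTA level with each value. Write "insensitive" only if the whole course is flat. For now, it remains a candidate.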